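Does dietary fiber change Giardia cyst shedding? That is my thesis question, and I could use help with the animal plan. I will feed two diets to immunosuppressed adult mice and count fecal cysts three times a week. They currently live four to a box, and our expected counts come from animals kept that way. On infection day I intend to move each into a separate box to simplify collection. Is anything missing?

Fecal counts come from an infection developing under particular living conditions, so your expected counts may not survive the move. In immunosuppressed mice with Cryptosporidium parvum, isolation can leave nearly half without detectable shedding and sharply reduce output, leaving little room to see differences.

Keep your fours, assign several whole boxes at random to each diet, and analyze box means. Collect pellets by placing each marked mouse in a clean beaker for ten minutes. Whether Giardia responds similarly is uncertain, so pilot both arrangements before committing to separate boxes.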